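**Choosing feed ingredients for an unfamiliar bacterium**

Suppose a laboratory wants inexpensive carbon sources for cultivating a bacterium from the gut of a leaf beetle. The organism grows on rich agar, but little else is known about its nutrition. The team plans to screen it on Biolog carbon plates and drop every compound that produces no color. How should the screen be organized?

First confirm that the organism respires in the inoculating fluid. *Photorhabdus* does so poorly in standard IF-0a, which can hide usable substrates; in other bacteria, this is a risk to check. Compare IF-0a with ammonium-free modified M9, matching dye, cell density, 0.05% Casamino Acids and a sugar the organism uses, with sugar-free blanks. Include IF-0a with sugar but no Casamino Acids, and keep the standard fluid if respiration there is strong. If only M9 responds, try the complete M9 recipe, starting at 0.05% w/v Casamino Acids, before dropping any compound.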